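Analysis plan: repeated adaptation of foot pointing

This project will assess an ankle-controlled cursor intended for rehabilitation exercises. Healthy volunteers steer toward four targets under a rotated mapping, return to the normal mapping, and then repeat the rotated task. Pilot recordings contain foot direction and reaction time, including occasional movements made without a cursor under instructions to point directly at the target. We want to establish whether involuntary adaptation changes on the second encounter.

The conventional analysis would compare the occasional cursor-free movements, but these can retain deliberate aiming. Quick strategy recall would then inflate early relearning, potentially disguising unchanged or reduced adaptation as savings.

We will therefore record intended aim before every movement in both exposures, with volunteers always trying to hit the target. The outcome will be foot angle minus reported aim. Ten no-feedback cycles directed at the target will follow each exposure, after identical pauses because adaptation decays quickly.

Washout will contain at least as many cycles as learning, with one-minute breaks to check for rebound. Normal feedback can itself suppress subsequent adaptation, so a separate group will receive matched normal practice before its first rotation. We will attribute a reduction to previous exposure only if relearning also falls below this control.

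Two-sided comparisons will cover cycles 3–7, the last ten cycles and aftereffects, alongside a cluster permutation test of entire curves. This reasoning comes from reaching, and results vary between tasks, so we will cross-check with a fixed-path cursor that volunteers are told to ignore.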